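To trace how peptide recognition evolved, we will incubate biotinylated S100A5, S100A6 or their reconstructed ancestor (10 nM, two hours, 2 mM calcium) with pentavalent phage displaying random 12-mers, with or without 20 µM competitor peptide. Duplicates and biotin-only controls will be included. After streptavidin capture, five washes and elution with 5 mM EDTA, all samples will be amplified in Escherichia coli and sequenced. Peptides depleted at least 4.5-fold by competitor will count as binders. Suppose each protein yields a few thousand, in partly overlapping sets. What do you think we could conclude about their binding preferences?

I first wonder whether these proteins suit phage panning, which works most easily with tight binders such as antibodies. S100 proteins typically bind peptides at micromolar affinity, but five displayed copies and immobilized dimers provide avidity. Their peptide sites also open with calcium, making EDTA elution appropriate.

Could display or amplification create false binders? Clones certainly differ in growth, but each carries the same bias with and without competitor, so it largely cancels. An artefact would need a reproducible 4.5-fold difference between those arms, which is unlikely for most well-counted clones. Duplicates and biotin-only controls further limit noise and bead binding. Some hits will bind weakly as free peptides, but that shouldn't overturn patterns across thousands.

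I also consider unequal competition. With low-micromolar affinity, 20 µM competitor occupies most sites, although weaker binding to one protein would shrink its list. That matters chiefly when comparing totals or borderline hits.

I would conclude that all three recognize many peptides in a calcium-dependent, competitor-sensitive manner, with partly shared and partly distinct preferences. Differences exceeding those between duplicates would support gains and losses since the reconstructed ancestor. The sets wouldn't establish solution affinities or physiological partners, and absence from one list wouldn't prove nonbinding.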